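Dear student,

About once a second, a chloride channel mutant called CLC-0 Y512A can close a slow gate that supposedly stays open. The shortest of these closures pass for those of its other, fast gate, whose opening rate then comes out too low. Whenever we declare a process eliminated, its remnants get charged to whatever else we are measuring.

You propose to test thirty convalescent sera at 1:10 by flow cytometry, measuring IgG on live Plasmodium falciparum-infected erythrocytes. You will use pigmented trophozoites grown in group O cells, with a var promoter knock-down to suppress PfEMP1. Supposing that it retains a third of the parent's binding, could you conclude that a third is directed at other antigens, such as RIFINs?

That inference needs a disabled component to contribute nothing, when even a weakened one can contribute plenty. Your knock-down is the mutant channel, lingering PfEMP1 is the slow gate, and the other antigens are the fast gate that takes the blame. In this assay, something like half the residual binding appears to be against PfEMP1. Your third might really be a sixth.

The electrophysiologist can discard long closures afterwards, but fluorescence doesn't reveal which antigen it came from, so you need better cells. Use a matched knockout of SBP1, the PfEMP1 trafficking protein, or expose the knock-down to 10 µg/mL trypsin for 15 minutes at 37 °C, followed by inhibitor and washing. Please don't dismiss trypsin as indiscriminate. RIFINs are cleaved at 1 mg/mL but reportedly tolerate this hundredfold lower dose, which removes most PfEMP1 variants. Verify by Western blot that they survive, then divide the digested knock-down's corrected signal by the mock-treated parent's to estimate all other antigens together.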